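Slower growth is easily misread as proof that a respiratory inhibitor has worked fully. At doses taken from human cancer cells, however, mouse melanoma cells can slow down while still respiring, possibly because the drug's binding site differs between the species.

Gene delivery doses can mislead too. A vector said to use either of two receptors barely enters human cells bearing only the poorer one, because its stated strength mostly reflects the better one. Both doses silently assume the susceptibility of the original cells.

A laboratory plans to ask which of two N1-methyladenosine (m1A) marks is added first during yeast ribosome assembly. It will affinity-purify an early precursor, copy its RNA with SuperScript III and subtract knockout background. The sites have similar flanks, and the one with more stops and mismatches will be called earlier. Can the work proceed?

The design extends one target's sensitivity to a second, which overstates the response to be expected from a less sensitive target. The readily detected site stands where the human cells and the better receptor stood. A site whose m1A is often copied correctly would appear late even if both marks arrived together.

The plan needs an independent measurement, because similarly flanked sites can give unequal signals at equal methylation. Short oligonucleotides are no dependable substitute. Isolate each site's fragment from the precursor RNA itself, and perform nucleoside LC-MS with an isotope-labelled standard. Convert m1A/A to occupancy by multiplying by the fragment's adenosine count, and propose an order only from differences beyond the roughly 10% error.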